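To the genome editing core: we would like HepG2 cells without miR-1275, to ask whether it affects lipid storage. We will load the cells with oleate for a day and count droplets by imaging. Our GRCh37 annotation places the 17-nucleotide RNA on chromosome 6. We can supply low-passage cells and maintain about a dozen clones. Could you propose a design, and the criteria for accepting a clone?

Thank you for the details. Any design depends on where the RNA is made, and your location rests on a few bases aligned to a genome with gaps. An aligner can only offer places that its reference contains. Products of missing regions may thus be assigned elsewhere, and at this length about 0.4 matches are expected in the human genome by luck alone.

The relevant gap in GRCh37 is ribosomal DNA, whose spacer promoter yields a 50-nucleotide transcript spanning the miR-1275 sequence. A chromosome 6 edit leaves those repeats untouched. If they contribute mature RNA in HepG2, a perfectly edited clone could store lipid normally, and you might dismiss a real function.

That outcome is possible, but the evidence is mixed. Transcription need not lead to a mature microRNA, and in MCF-7 cells, deleting the annotated gene can eliminate the RT-qPCR signal. Your line needs its own test.

We propose first searching a telomere-to-telomere assembly with the mature sequence, and recording all matches as candidate sources. We would then excise the chromosome 6 hairpin with two flanking guides and sequence the clones. Acceptance would require both deletion of every allele and loss of mature miR-1275, measured beside parental cells and a blank of synthetic RNAs lacking the target. If substantial signal remains, we would label the clones as locus deletions only, and investigate the other candidates before you begin imaging.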